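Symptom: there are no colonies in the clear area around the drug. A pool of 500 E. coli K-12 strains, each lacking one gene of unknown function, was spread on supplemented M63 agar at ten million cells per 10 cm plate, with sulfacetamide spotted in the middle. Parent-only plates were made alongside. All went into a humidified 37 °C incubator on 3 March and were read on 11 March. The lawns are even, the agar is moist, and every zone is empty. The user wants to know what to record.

Record "no resistance detected under these conditions."

An empty sulfonamide zone is misleading when it is read at about 48 hours. The lawn is finished by then, but resistant cells inside the zone can remain partly inhibited and need about a week to form colonies. These plates had eight days, so early scoring does not explain the result and the ordinary reading stands.

Complete the usual coverage check. Expected cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). With a band of roughly 200 mm² just inside the zone edge and a plate of about 7,850 mm², that gives around 500 cells per strain, which is ample. The empty parent zones show no visible background from spontaneous mutation or fading inhibition.

Photograph the plates, note the drug amount, medium, temperature and incubation time, and close the screen. Limit the conclusion to the strains in this pool, and mention that very small effects can escape the assay. No repeat is needed.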